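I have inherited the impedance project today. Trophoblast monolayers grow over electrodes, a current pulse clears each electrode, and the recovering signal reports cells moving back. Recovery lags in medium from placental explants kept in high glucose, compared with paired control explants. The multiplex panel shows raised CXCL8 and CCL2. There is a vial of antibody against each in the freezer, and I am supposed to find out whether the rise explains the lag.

My first impulse is to save electrodes by using one generous dose. But control explants secrete these chemokines too, and the trophoblasts may rely on that supply to move. If I strip it all away, a sluggish trace could mean either an irrelevant target or cells deprived of signal. I need to bring the signal back to its control level.

I will spend the electrodes on a twofold series from 0.125 to 2 µg/mL, plus zero, for each antibody and the mixture. Both media get the whole series and isotypes at equal total IgG.

At a fixed time before controls plateau, I will take the recovery gained over isotype in high-glucose medium and divide it by the gap between the two isotype traces. The working dose is the lowest that closes nearly all that gap without delaying controls. Traces that meet because the control has dropped do not count. If controls lag and nothing rescues, I will try lower and intermediate doses.

An optimum at intermediate signal is not well established, so I will reserve electrodes for graded chemokine additions to control medium.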